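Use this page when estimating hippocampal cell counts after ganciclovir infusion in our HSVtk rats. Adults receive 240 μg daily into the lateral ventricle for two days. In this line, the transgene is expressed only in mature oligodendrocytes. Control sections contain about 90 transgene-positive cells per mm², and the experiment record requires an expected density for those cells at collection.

1. Ask whether the targets can start dividing. Near-total ablation arises when NG2 glia carry HSVtk, apparently because replacing dead neighbors makes the survivors vulnerable. Mature oligodendrocytes do not divide, and their precursors lack the enzyme here, so that feedback is absent.

2. Estimate as usual, multiplying baseline by the nondividing fraction, because ganciclovir mainly kills dividing cells. Record approximately 90 × 1 = 90 cells per mm².

3. Confirm the count against vehicle-treated littermates, since HSVtk outcomes vary among labs.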